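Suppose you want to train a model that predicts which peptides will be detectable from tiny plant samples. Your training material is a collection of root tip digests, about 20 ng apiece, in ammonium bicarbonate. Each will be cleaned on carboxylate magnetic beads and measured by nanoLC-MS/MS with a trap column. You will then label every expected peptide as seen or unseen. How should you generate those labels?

Begin at the bench, because your model will learn whatever the tube does. At this scale, plain bead clean-up loses peptides, probably to surfaces. Hydrophobic ones may be labelled undetectable when they never reached the instrument.

The remedy is something you were taught to keep out: polyethylene glycol. Blend equal parts PEG 200, 400, 600, 3000, 4000 and 8000 at 2% total in water. Before the beads go in, mix 0.75 microlitres with 14.25 microlitres of digest. That makes 0.1%. Then bind at 95% acetonitrile, wash and elute. Most of the polymer leaves, and you can identify more peptides than in an untouched digest.

Why not SDS? Because the amount you can get away with shrinks with the sample. With 250 nanograms, even 5% clears. With ten, expect 1% to broaden your peaks and erase around three quarters of your identifications.

The support for PEG is narrow, so check before assigning labels. Run triplicates at zero, 0.01 and 0.1% beside unprocessed clean digest, and plot log2 intensity ratios against retention time, watching the late eluters. Build your training set with the smallest dose that delivers the whole gain.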